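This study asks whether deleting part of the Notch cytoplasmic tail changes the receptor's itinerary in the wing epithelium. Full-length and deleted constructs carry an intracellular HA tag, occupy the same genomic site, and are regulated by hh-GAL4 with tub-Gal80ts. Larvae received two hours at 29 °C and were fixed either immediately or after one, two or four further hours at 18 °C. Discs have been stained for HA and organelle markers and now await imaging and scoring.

Signal in these samples comes from the first cells to express after Gal80ts is inactivated. Two hours can suffice, giving separate positive cells among unlabelled neighbours. Uneven escape from repression is the likely but untested cause. Compartment averages would dilute this signal towards background, so we will score individual cells.

We will survey each posterior compartment at high magnification, collect apical-to-basal stacks, and set background from anterior tissue. No disc will be called negative from an apical section. If labelled cells are absent, we will repeat with longer warming, and if they merge, with shorter warming.

Perinuclear puncta in the first sample are expected to be endoplasmic reticulum and will be checked against Calnexin, since appearance alone would suggest endosomes. We will then look for Golgin84 overlap at one hour, labelling across the apical membrane at two, and Rab5, Rab7 and nuclear overlap at four.

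These provisional timings must first hold for the full-length construct. We will report clear stalls or missing destinations in the mutant, and make no claim about modest rate differences or the fraction of responding cells.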